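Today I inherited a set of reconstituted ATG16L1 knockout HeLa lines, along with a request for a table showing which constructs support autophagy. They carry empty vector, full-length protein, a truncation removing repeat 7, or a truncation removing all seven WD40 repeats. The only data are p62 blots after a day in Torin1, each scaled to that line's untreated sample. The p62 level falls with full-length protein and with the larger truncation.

A quick table would call the larger truncation normal and repeat 7 uniquely essential, and both entries could be wrong. A day lets a slow mutant catch up, and scaling each line to itself hides basal defects. Meanwhile, losing any one repeat should nearly eliminate lipidation. The leftover propeller does more damage than having none, and can keep FIP200 from binding its intact site.

I need separate columns for speed and resting turnover. After matching expression and checking the full-length rescue against parental cells, I will blot p62 and LC3 at 0, 1, 3, 6, 12 and 24 hours of Torin1. My flux value will be normalized LC3-II in bafilomycin minus its vehicle partner, and I will watch for a lag of hours.

For turnover, I will label with azidohomoalanine for 18 hours, chase for two, wait 12 more, and compare retained label across untreated lines.

Some groups find the domain largely dispensable, so I will enter a defect only if I measure one here.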